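Dear student,

Between the two tubulin bands on a blot of cultured cells lies an unidentified protein that the enzyme TTLL11 also decorates with glutamate chains. Mutants that barely modify tubulin can still modify this neighbor, so anyone measuring the whole region thinks them more active than they are.

X-ray spectroscopists face something similar. Certain lanthanide complexes absorb at nearly the same energy as their oxidized forms, and it takes a faint shoulder below the peak to tell them apart. In both cases, two substances have one address. Now to your plan.

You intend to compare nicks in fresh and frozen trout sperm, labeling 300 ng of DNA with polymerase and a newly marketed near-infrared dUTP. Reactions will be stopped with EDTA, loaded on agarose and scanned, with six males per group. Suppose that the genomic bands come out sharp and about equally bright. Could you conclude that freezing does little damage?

You too would be naming a signal by where it lands, and so counting whatever lands with it. Your labeled DNA corresponds to tubulin, and impurities in the dye could be the middle protein. A large, constant contribution from them would make damaged and healthy sperm look alike.

Fluorescent impurities do run with genomic DNA, consistently for CF680R-dUTP and in some batches of Atto680-dUTP. For your dye this is only a suspicion. Fortunately, unlike the middle protein's signal, theirs needs no enzyme, so blanks can expose it.

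Run no-DNA and no-polymerase reactions containing the full amount of dye, with and without passage through a P30 gel-filtration spin column. After cleanup, both should be nearly blank. Unless the unpurified blanks are negligible beside your weakest sample, put every reaction through the column before loading.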